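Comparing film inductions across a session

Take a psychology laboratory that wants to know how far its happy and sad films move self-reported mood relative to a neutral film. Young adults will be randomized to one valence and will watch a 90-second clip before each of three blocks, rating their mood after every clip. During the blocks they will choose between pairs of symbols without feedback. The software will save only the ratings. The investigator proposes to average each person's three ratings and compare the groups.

The proposed average is appropriate. A design of this shape causes trouble when the outcome is choice behavior. In adults making repeated compound-generalization choices without feedback, the influence of the films on those choices declines across blocks, even though each clip continues to shift reported mood. A pooled choice effect then understates the initial one, and the ratings conceal the loss.

In this laboratory, however, the ratings are the outcome. The symbol choices occupy the time between clips and never enter the data. Reported mood keeps responding to the clips with no detectable weakening, so averaging the three ratings combines repeated measurements of the very response the investigator wants to describe. Whatever makes an effect on choices fade has no bearing on that calculation.

The investigator should compute one mean rating per participant and compare the three groups with a one-way analysis of variance. The results to report are the happy-minus-neutral and sad-minus-neutral differences, each with its confidence interval.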